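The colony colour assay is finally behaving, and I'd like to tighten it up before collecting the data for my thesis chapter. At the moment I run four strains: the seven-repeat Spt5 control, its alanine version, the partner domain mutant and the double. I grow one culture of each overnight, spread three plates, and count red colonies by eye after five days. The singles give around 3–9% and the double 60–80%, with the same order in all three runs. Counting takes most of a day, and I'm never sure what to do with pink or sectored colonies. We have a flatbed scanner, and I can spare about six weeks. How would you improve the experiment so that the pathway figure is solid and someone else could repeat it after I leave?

First, test the double at Spt5's native eighteen repeats. Yours is really a triple mutant, and shortening the array can make defects in one pathway look strongly synergistic, even when the short control looks normal. Request or order a full-length alanine allele now for the endogenous locus, since it may take most of your six weeks. Compare all eight combinations of length, phosphosite and partner genotype.

Your effect is large and reproducible, but three plates from one culture are still only one biological replicate. Spend the first two weeks getting three independent, verified isolates per available genotype, ideally as segregants from a cross, and settling the method. Include known red and white controls. Fix the medium recipe, especially the adenine concentration and yeast extract lot, because both affect colour. Aim for about 200 colonies per plate, and keep the five days and the temperature constant. A night at 4 °C deepens the red, provided every plate gets it.

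Score red, pink, sectored and white separately, using a sheet of example images. Decide beforehand that your main measure is fully red colonies over the total, then show whether including pink and sectored ones changes the conclusion. Restreak a few of each, since pink may be a stable intermediate state, whereas sectors suggest switching.

Scan with lids off against a constant background at 600 dpi, with automatic colour correction disabled, and save TIFFs. Use Fiji or CellProfiler to find colonies and measure redness, checking about ten plates against blind hand counts. If sectors defeat the software, click through coded images with Fiji's Cell Counter.

Once the strains are ready, do three runs, each with every isolate on two plates. Start from colonies picked without regard to colour, since that state may be inherited. Plot each culture, and test the interaction at each length with a binomial mixed model accounting for isolate and run. Independent effects predict a + b − ab from the single frequencies, at most about 17% red for yours, whereas epistasis predicts about the higher single. Show confidence intervals, as these can be close.

Base the figure on native length. Epistasis there supports a shared pathway. Synergy there favours parallel contributions, although two partial defects in one pathway can also do this. If time runs out, report synergy on the seven-repeat array and leave the pathway open.

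In the last week, have a labmate score a set from your written protocol, and archive it with the strains, scans and script.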